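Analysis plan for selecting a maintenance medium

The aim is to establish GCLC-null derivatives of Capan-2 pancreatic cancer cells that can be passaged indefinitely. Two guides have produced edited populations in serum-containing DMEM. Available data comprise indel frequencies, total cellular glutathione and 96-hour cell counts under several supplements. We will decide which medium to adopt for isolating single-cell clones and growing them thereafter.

Clones will be isolated in fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol. Alternatives will be judged against this reference by colony counts on days 10 and 17, seeding 1,000–3,000 verified knockout cells per 60 mm dish. Short-term counts will not decide, because glutathione alone passes that test yet barely supports colonies. Neither ferroptosis protection nor glutathione ethyl ester will be presumed adequate, since death is chiefly apoptotic and the ester may leave glutathione depleted. Because laboratories disagree, we will verify the death mechanism by supplement withdrawal.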